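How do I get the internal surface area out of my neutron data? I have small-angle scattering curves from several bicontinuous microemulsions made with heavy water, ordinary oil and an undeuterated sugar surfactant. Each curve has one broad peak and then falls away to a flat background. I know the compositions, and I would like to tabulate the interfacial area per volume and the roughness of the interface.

Most people would fit the tail to I = Kq⁻⁴exp(−q²t²) and accept the result if it looks good. That assumes one blurred contrast step. Bulky hydrated sugar headgroups probably add another level, whose extra scattering lowers the roughness t and inflates the area S/V without necessarily spoiling the fit. This explanation is untested, so check your own curves.

Constrain the background independently, subtract it, fit provisionally, and plot q⁴exp(q²t²)I against q. You need a plateau beyond the peak. If a shoulder or rise survives reasonable changes in background and t, the model has failed, and trimming the range will only hide that.

Next, get the period d from a Teubner–Strey peak fit. Calculate S/V = πφ(1−φ)K/Q, where Q = ∫q²I dq and φ is oil's share of the oil-plus-water volume. The ratio (d/2)(S/V)/[φ(1−φ)] should be about 6–7, and higher values suggest an inflated area.

With a plateau, tabulate both quantities as apparent. Without one, withhold t and omit S/V or flag it as probably too high. Report d either way.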